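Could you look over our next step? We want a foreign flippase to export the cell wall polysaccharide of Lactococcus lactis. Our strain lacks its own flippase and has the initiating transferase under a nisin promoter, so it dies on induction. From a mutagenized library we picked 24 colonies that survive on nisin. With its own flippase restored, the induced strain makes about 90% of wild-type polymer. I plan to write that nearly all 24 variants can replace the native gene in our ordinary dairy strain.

Hold that sentence until you have tested the variants with the transferase under its own promoter. Most could fail there.

Your 90% was measured with the efficient native flippase, so it does not mean that a variant faces only a tenth more work in the dairy strain. Newly gained activities are often weak, and your hits may clear just enough lipid-linked intermediate to survive. If a later step caps output, similar yields could also hide quite different precursor supplies. These explanations are plausible but unproven, so settle the question directly.

1. Discard survivors that make no polymer, and retransform the other alleles into fresh selection cells. This confirms rescue on nisin only.
2. Measure polymer per cell mass against both the wild type and the selection strain carrying the native flippase. Low yield, small colonies or odd cell shapes warn of marginal function.
3. Build the strain that decides the matter. Leave the transferase under native control and put an inducible native flippase elsewhere in the chromosome. With that copy induced, place each variant at the native flippase locus, keeping the resident promoter and ribosome-binding site. Continuous induction avoids selecting suppressors during construction.
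4. Plate serial dilutions with and without inducer, including the native and unmutated foreign flippases as controls. Record colony size and divide uninduced by induced counts. A good replacement gives a ratio near one, while a failure resembles the unmutated foreign gene. Test every confirmed allele, since a few cannot speak for the others.
5. Delete the inducible copy from those that pass, to exclude leaky expression, and confirm that they still make polymer.

In the paper, give one count for rescue on nisin and another for rescue under native control. Variants with normal yield and shape may do better, but for now the second count is unknown.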